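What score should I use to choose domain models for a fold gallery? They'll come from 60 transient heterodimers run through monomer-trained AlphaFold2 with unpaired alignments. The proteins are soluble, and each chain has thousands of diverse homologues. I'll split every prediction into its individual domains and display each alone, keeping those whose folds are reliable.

Too few homologues is the first thing people fear, and you have plenty.

Choosing among a program's outputs does raise the question of whether to trust its own marks. They can mislead when the parts are right but their arrangement is uncertain. In these dimers, two well-folded chains can be wrongly docked, and interface energy after constrained relaxation can expose that better than confidence does, probably because such chains hardly meet. Results across labs are mixed, so people judging poses should verify it on known structures.

That problem needs an arrangement to be judged, and your gallery contains none. Each domain appears alone, and local structural reliability is exactly what pLDDT estimates. Average it over each domain, favour those above 90, accept those above about 70 for the overall fold, and trim low-confidence tails.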